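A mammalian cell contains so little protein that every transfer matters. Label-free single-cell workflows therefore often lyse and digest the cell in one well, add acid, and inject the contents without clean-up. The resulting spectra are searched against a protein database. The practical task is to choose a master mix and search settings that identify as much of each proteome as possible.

Keep reduction and omit only alkylation. Dropping both seems economical, but leaves cysteine peptides linked or oxidized, and thus unidentified. Dithiothreitol (DTT) keeps them reduced during digestion, and acid protects them afterward.

A reasonable starting mix, made fresh, contains 1 mM DTT, 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Pairing the proteases reduces missed cleavages, while keeping detergent low limits accumulation in the chromatograph.

Digest each cell in 1 µL for two hours at 50 °C, preventing evaporation. Promptly add 3 µL of 0.5% TFA to reach about pH 2, and keep the plate cold until injection. Search with unmodified cysteine, since fixed carbamidomethylation would hide the recovered peptides.

Gains may approach a fifth for precursors and a tenth for proteins, but experience differs among laboratories. Verify the benefit against DTT-free wells on the same plate, without match-between-runs. Alkylation remains necessary if peptides will return to neutral or basic pH, and DTT must be omitted when native disulfides are the subject.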